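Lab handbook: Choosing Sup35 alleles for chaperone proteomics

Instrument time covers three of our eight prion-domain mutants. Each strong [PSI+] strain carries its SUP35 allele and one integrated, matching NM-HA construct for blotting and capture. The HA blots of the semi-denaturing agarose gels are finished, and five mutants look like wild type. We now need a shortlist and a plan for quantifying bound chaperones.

1. Keep all eight candidates for now. Co-expressed NM can erase a mutation's effect on aggregate size, even at single copy, under the native promoter and with the matching mutation. These blots could make you discard a real hit.

2. Repeat the gels in strains without NM-HA, using anti-Sup35 and matched protein levels. Choose the shortlist from this comparison. Masking is established for only one deletion, prion variant and background, so the five may still prove normal.

3. Build capture strains with matching full-length Sup35, tagged between M and C, because a fragment that hides a size change could also hide altered binding.

4. Run these beside the untagged strains. Book the instrument only if each shift keeps its direction and approximate size, since full-length tags need checking too.

5. Measure the soluble fraction, s, by dividing the signal entering an SDS-polyacrylamide gel after heating in SDS at 53°C by that after 100°C.

6. Report binding as co-captured chaperone / [captured Sup35 × (1 − s)], so that soluble Sup35 does not dilute the estimate.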